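A measurement that collects several contributions overstates any one of them taken alone.

Water laboratories count mycobacteria by disinfecting a sample and growing what survives. In stagnant, microbe-rich water, other survivors can dominate the plates, so the colony count exaggerates mycobacteria and can put sites in the wrong order.

Pharmacologists estimate metabolism from a drug's disappearance. Hydrophobic drugs also go missing without being metabolised, by amounts that differ inexplicably between enzyme preparations, so each preparation needs its own control with metabolism switched off.

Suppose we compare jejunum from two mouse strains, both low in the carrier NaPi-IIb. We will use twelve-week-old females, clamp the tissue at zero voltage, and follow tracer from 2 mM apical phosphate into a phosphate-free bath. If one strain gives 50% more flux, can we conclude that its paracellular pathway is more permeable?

Once more, a sum is standing in for one of its terms and will exaggerate it.

| Measured | Wanted | Also included |
|---|---|---|
| Colonies | Mycobacteria | Other survivors |
| Drug lost | Metabolism | Other losses |
| Phosphate absorbed | Flux between cells | Flux through cells |

Both permeabilities could be too high, and the strains could be misranked like the water sites. The result would establish only a difference in apparent total permeability.

Low expression and saturation do not make a carrier negligible. Mouse jejunum preferentially absorbs phosphate at 2 mM, despite symmetric fluxes at 70 mM. Unlike colonies, tracer ions cannot be sorted afterwards, so separate the routes by direction. Reverse the same gradient and tracer in matched tissue from each strain, without borrowing one strain's value for the other. Accept a flux as paracellular only if its two directions agree. Where absorption is greater, estimate active flux by subtraction and compare permeabilities as reverse flux divided by 2 mM.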